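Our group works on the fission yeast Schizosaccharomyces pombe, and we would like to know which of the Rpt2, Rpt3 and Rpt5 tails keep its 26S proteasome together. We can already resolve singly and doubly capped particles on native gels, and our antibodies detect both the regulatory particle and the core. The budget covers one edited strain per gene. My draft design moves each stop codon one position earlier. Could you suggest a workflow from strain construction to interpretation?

Change the design so that each protein loses its entire three-residue HbYX motif, after confirming that motif in your sequences. In budding yeast, trimming one residue exposes the contributions of Rpt3 and Rpt5 but misses that of Rpt2, which appears only with the full deletion and is weaker even then. Your draft could therefore give a negative you cannot interpret.

Full deletions are viable in budding yeast and leave sufficient 26S. The rule is not established in other organisms, so check viability and 26S levels in your strains. Comparing both deletion lengths later would show whether it carries over.

1. Make extracts from each mutant and its parent with 1 mM ATP and 5 mM magnesium chloride. Keep ATPγS out of this buffer, because it hides the effect.
2. Treat aliquots with the chaperone Nas6 at 0, 0.1 and 1 µM. Loosened particles can stay assembled until challenged. Raise the dose if the response is faint. Wild-type budding yeast proteasomes withstand 10 µM, but establish your own ceiling.
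3. Blot native gels with both antibodies. Score a loss of doubly capped particles accompanied by a rise in free regulatory particle, against the same strain untreated. Activity overlays alone can confuse poor gate opening with disassembly.
4. Confirm that ATPγS preincubation blocks the shift, and try Rpn14 as an inactive comparison protein. Avoid Hsm3, which disrupts normal particles too. A borrowed budding yeast Rpt3 tail mutant would verify that your Nas6 works.
5. Overexpress Nas6 and score growth at high temperature for support in cells. If 26S is scarce, consider deleting the Nas6 gene, which restores it in budding yeast Rpt3 docking mutants.

A response indicates a weakened interface, without telling you whether Nas6 forces particles apart or captures those already released. Resistance does not prove normal docking.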